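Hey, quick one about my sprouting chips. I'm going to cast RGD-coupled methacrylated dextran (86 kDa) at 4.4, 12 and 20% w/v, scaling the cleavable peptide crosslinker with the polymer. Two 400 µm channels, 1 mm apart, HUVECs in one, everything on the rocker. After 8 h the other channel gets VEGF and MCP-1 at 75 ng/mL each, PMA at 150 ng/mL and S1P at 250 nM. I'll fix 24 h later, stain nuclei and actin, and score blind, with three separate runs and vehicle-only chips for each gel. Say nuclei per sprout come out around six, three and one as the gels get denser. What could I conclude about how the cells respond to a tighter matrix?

Let's draw the two channels and follow the stimulus across. Our cells only respond to what gets through a millimetre of gel, and that gel is what we're changing. Diffusion time is about distance squared over twice the diffusion coefficient. For VEGF in the loose gel, a rough 50 µm²/s gives three hours. A heavily crosslinked 20% gel could plausibly slow it tenfold, giving over a day, which exceeds our whole exposure.

The smaller factors don't guarantee a rescue. S1P travels largely on carrier proteins, and hydrophobic PMA may be retained by methacrylated polymer. Rocking refreshes the channels but drives little flow through dense gel. So the cells in tighter gels probably get a later, weaker stimulus, which could by itself produce six, three and one. Vehicle chips can't reveal this, because they have nothing to deliver.

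We also need to consider what nuclei per sprout measures. A sprout that has barely started holds one nucleus, so the decline could reflect delayed invasion without any change in how cells cooperate.

We could conclude that denser formulations yield fewer cells per sprout at 24 hours, but we couldn't assign that to the cells sensing or struggling through a tighter matrix. Restricted invasion probably contributes, mixed with poorer delivery. Let's measure arrival at the cell channel in each gel with labelled VEGF or a similarly sized tracer, adjust loading to match exposure, and compare sprouts of equal length. Varying crosslinker at fixed polymer content should also lessen the transport difference, though we'd still check it.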